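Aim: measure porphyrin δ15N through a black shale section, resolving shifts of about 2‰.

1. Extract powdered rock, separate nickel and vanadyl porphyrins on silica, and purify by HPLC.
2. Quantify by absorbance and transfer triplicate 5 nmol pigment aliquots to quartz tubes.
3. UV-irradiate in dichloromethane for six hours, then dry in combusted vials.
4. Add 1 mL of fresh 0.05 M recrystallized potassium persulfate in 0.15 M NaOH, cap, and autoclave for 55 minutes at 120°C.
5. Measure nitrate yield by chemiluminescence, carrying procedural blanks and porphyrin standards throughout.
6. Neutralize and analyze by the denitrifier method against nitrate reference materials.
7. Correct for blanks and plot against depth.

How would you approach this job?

Persulfate digestion is at home with dissolved organic nitrogen, where the material is already in water and easy to attack. Our nickel and vanadyl porphyrins are hydrophobic and very stable, so the first worry is that they sit on the glass and oxidize incompletely, fractionating the nitrogen. However, the UV step addresses this by breaking the rings while they are dissolved in dichloromethane, leaving more polar fragments. Nitrate yields and porphyrin standards would expose poor conversion or losses during drying.

Do we have enough oxidant? Five nanomoles of pigment contains roughly 160 nmol of carbon, against 50 µmol of persulfate, which is about a hundredfold excess over demand once the solvent is gone. Complete persulfate decomposition releases roughly 100 µmol of acid against 150 µmol of hydroxide, so the digest stays alkaline.

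Then we have the blank. With four nitrogens per ring, each aliquot supplies 20 nmol of nitrogen. For a rough illustration, a 1 nmol blank lying 10‰ from the sample would shift it by 0.5‰ before correction. Recrystallized reagent and combusted vials keep that contribution down, equal aliquots keep it similar through the section, and procedural blanks let us correct it. The remaining error should be well below 2‰.

Shale extracts could also carry nitrogen compounds that pure standards lack and absorbance misses. HPLC should remove most of them, and substantial carryover would appear as excess nitrate yield. As for the denitrifying bacteria, the digest holds only about 5 µM nickel or vanadium before further dilution, autoclaving destroys essentially all the persulfate, and we neutralize before injection. Inhibition therefore looks unlikely.

I would go ahead as planned. The risks particular to these pigments are already handled or monitored, and I am fairly confident we can resolve shifts of 2‰.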